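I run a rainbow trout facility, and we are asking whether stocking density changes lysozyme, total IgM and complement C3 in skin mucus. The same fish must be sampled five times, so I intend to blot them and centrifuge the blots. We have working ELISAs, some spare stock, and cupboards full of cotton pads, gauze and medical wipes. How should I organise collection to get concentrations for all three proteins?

The usual approach is to pick one absorbent and use it for everything, but that can leave one protein reading falsely low in every sample. Materials retain different proteins. With salmon mucus, wipes generally spare specific IgM at the expense of C5, gauze spares C5 at the expense of IgM, and cotton spares neither. Even if your density groups stayed in the right order, you would understate their levels and might miss the lowest. That pattern is thinly supported and may not transfer to trout or your targets, so let your own mucus decide.

Begin by scraping roughly twenty spare trout. From each, prepare four 300 µL portions. Put three into 0.45 µm centrifugal filters with comparable amounts of cotton, gauze or wipe. Put the fourth into a filter alone, since this control is what reveals the loss. Centrifuge at 13,000 × g for ten minutes at 4°C.

Run all three ELISAs, with each fish's portions sharing a plate, and convert the signals using standard curves. For every pairing of protein and material, percentage recovery is 100 times the absorbent concentration divided by the control concentration. Assign each protein a material that recovers it well from dilute and rich samples alike. Look at the percentages themselves, because a nonsignificant loss doesn't prove full recovery. One material is enough only if it succeeds for all three.

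Next, make sure your choices draw enough liquid from live trout and leave the skin intact. On sampling days, apply a 2.5 × 7 cm strip of each to its own fixed, untouched site for about fifteen seconds, until wet. Ice the strips in individual filter tubes and centrifuge within two hours. Freeze the filtrates at −80°C, unpooled and marked by analyte. Verify that your dilutions read clearly above the negative controls, and redo the comparison if you switch suppliers or add a protein.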